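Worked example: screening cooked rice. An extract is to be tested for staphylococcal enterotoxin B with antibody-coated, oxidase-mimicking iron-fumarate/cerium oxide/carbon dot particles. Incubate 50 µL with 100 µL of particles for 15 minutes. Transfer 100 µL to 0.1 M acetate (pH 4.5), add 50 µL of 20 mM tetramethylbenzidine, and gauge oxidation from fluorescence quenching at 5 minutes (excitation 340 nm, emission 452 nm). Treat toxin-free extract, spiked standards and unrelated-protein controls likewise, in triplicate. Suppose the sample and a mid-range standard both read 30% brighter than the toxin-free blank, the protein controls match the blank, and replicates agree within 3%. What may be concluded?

First work out the direction of the signal. The particles catalyse the oxidation of tetramethylbenzidine by dissolved oxygen, and the oxidised product quenches the carbon dots' emission at 452 nm. When toxin binds to the antibodies, it covers part of the particle surface and hinders access to the catalytic sites. More toxin therefore means less oxidation, less quenching and brighter fluorescence. The spiked standard confirms this direction under the actual assay conditions.

Next compare the change with the scatter. A 30% increase is about ten times the 3% spread among replicates, so ordinary pipetting or reading variation is not a credible explanation.

Then ask whether something other than toxin could have brightened the sample. Rice components might fluoresce under 340 nm light or slow the oxidation, and protein might coat the particles nonspecifically. However, the blank is itself toxin-free extract carried through the same steps, so the ordinary contribution of the food is already in the baseline. The unrelated proteins leave that baseline unchanged, which argues against simple protein fouling. An interferent would have to be peculiar to this sample and strong enough to imitate a mid-range dose, and nothing here suggests one.

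Finally, use the calibration. The sample matches a standard in the middle of the range, away from both the detection limit and saturation. Because both were treated alike, the dilutions within the assay cancel. Converting to toxin per gram of rice requires only the usual allowance for extraction volume, sample mass, any prior dilution and recovery.

**The extract screens positive for staphylococcal enterotoxin B, at approximately the concentration of the mid-range standard.**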